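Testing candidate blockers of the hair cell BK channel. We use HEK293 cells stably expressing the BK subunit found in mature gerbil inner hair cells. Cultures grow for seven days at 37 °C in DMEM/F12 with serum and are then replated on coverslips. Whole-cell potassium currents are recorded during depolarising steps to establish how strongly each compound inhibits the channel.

Keep the ordinary medium. In cultured post-hearing inner hair cells, millimolar calcium closes resting transducer channels, so BK disappears by about day 5 and the immature inward rectifier returns. Lowering calcium to 40 µM helps retain BK there. HEK293 cells have no hair cell transducer, and their BK expression does not depend on one.

1. Record a stable baseline, because expression varies between cells.
2. Apply the compound and calculate inhibition as 1 − (treated current/baseline current), so each cell is its own control.
3. Wash out, because recovery distinguishes block from rundown.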